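A strong band can persuade a hurried reader that a mutant protein builds particles when it builds none. Non-infectious virus-like shells are often scored by spinning down their structural protein, Gag. But defective Gag can sediment too, probably on scraps of membrane, making a necessary region seem dispensable.

X-ray measurements of peptide clumps formed in excess metal salt invite a similar mistake. Counting all the metal as bound exaggerates binding, probably because the clumps also accumulate salt, which subtracting a salt solution leaves behind. Both totals include something besides their namesake.

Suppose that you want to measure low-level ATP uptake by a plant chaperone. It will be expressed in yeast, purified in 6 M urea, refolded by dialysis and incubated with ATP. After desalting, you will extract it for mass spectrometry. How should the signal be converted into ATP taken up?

This total also accepts contributions from any source. Like salt within the clumps, nucleotide arriving with the protein would escape a solution-only blank and inflate the apparent uptake.

Protein from E. coli can retain ATP and ADP, probably the host's, despite 6 M urea and extensive dialysis. The evidence is only traces in one protein, so for yeast this remains a suspicion. Settle it by processing chaperone that never receives ATP, extracting it identically in 80% methanol. Subtract a buffer blank from that control and an ATP-only blank from the treated sample, divide each by its recovered protein, and report the difference as net uptake.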